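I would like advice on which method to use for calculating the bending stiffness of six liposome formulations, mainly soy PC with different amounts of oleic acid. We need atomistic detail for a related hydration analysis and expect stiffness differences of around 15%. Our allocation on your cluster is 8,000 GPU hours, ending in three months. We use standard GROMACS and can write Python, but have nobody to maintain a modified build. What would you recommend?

I'd use the lipid orientation fluctuation method of Watson and Brown with CHARMM36. It needs only standard GROMACS and Python, and the trajectories also serve your hydration analysis.

- Run three 600 ns replicas per formulation, with about 650 lipids, discarding the first 100 ns. At 100 ns per GPU per day, that costs 2,600 hours, leaving room for extensions.
- Start with the two extreme formulations. Resolving 15% needs standard errors around 3 to 4%, so neighboring compositions may show only a trend.
- Choose oleic acid's protonation carefully, because its membrane pKa is near 7 and charge affects stiffness.

Real-space splay analysis on 200-lipid patches is better if throughput disappoints, though more model dependent. Height spectra make a useful cross-check, but generally need larger patches and longer runs.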